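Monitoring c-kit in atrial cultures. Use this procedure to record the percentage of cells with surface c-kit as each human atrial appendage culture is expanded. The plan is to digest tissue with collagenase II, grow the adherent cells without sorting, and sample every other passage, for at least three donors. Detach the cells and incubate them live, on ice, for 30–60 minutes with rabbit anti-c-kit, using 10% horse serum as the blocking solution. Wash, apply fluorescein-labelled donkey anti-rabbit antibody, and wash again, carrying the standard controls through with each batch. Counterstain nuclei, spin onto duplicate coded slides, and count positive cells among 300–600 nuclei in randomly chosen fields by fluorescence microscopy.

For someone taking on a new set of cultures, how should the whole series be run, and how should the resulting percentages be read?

Antibody sticking to c-kit-negative cells would matter if background approached the measured percentage. Here, live staining on ice limits uptake and excludes antibody from intact cells, horse serum is a suitable block for a donkey secondary, and Fc-receptor-bearing leukocytes should dwindle with passage. Rabbit IgG and secondary-only controls reveal most remaining binding, along with autofluorescence. Substantial unnoticed inflation is therefore unlikely, although diffusely bright dead cells should be excluded.

Signal could instead be lost if detachment cleaves c-kit or the antibody recognises its cytoplasmic tail. Both are avoidable by using an extracellular-domain antibody and gentle detachment, verified on known positive cells handled identically.

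The series can be run as written. Each donor should be sampled at the same alternate passages and similar confluence, with detachment, antibody concentrations, incubation time and exposure held constant. Cells should remain cold until spun down. The threshold should be set from each batch's controls, and only nucleated cells with clear membrane staining scored. Each donor's percentage should then be plotted against passage, alongside its control value.

Values clearly above background can be read as the fraction of adherent cells displaying surface c-kit. At 10%, counting 300–600 cells gives a rough 95% margin of two to three and a half percentage points, while 1% represents only three to six cells and needs a larger count. Consistent changes beyond that uncertainty indicate enrichment or loss during expansion. The percentage does not itself establish stemness, particularly in early cultures, where mast cells may contribute genuine c-kit staining.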